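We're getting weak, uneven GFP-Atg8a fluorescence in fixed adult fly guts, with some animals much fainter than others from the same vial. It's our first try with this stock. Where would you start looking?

My first suspicion is the stock itself, because large differences within one vial often mean mixed genotypes. Check whether it is a UAS line, which needs a GAL4 driver, or carries its own promoter. Then look for a floating balancer and score flies before dissecting, since they may carry two, one or, after a cross, no copies. If it is UAS, cross your driver to plain UAS-GFP too, as gut drivers can be patchy.

Next comes ordinary biology. Atg8a is faint and mostly diffuse in fed guts, and varies with sex, age, feeding and region. Use mated females aged five to seven days, kept uncrowded on fresh food, and always compare the same stretch of posterior midgut.

Fixation is the third candidate, especially if the first guts dissected look worst. Dissect in cold PBS and get each into fresh, methanol-free 4% formaldehyde within about ten minutes. Fix for 30 to 45 minutes at room temperature, wash well, mount in antifade and image within a day or two. Use a spacer so that the guts are not crushed unevenly.

The quickest way to separate these is to look at about ten genotyped guts live in PBS, then fix them and look again. Variation that is already present points to genotype or physiology, whereas signal lost afterwards points to processing. Include flies without GFP at identical settings, because food and gut granules autofluoresce and your brightest animals could be misleading you. Also add a group starved on 1% agar for four hours to overnight. If they develop clear puncta, the reporter works and a dim baseline is no concern.

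If the signal stays weak, stain with anti-GFP at about 1:1000 and a far-red secondary, which avoids much of the autofluorescence. Should some animals still be blank, re-establish the stock from single pairs or reorder it. For your eventual comparisons, count puncta per cell area, which depends less on expression than overall brightness does.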